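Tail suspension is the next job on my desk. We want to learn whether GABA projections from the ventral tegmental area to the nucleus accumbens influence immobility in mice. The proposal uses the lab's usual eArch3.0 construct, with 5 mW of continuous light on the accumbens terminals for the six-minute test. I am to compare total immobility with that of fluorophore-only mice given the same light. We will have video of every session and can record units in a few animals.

A six-minute total could blur a brief effect into nothing. At 10 mW over these neurons' cell bodies in restrained mice, eArch3.0's effect on accumbens oscillations recedes over one minute, whereas eNpHR3.0's is still there at 30 minutes. I have terminals, half the power and another task, so fading is something to watch for here. Results also depend on which lab is reporting them, which makes my own check necessary.

I'll score immobility minute by minute and estimate the difference from controls separately for early and late periods. Immobility changes during this test anyway, so behavior alone won't settle whether inhibition lasts.

In a few suspended mice, I'll record accumbens units whose firing changes with brief terminal illumination, since cell-body firing need not reflect release at the terminals. I'll follow them through six minutes at 5 mW and just afterward, comparing each period with matched light-off suspension.

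If their response fades or rebounds, I'll try shorter light or validate another inhibitor at these terminals. If it stays steady, I'll keep our usual construct.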